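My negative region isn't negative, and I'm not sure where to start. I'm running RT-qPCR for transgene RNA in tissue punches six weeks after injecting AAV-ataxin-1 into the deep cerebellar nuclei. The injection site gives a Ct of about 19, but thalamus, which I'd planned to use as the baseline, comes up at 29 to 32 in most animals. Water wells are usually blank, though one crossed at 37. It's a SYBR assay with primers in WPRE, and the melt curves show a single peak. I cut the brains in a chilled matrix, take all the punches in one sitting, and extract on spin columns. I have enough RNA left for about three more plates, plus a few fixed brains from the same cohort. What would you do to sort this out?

My best bet is real vector in the thalamus. The deep cerebellar nuclei project there heavily, so their axons can carry transgene RNA and vector. Your signal is roughly 1,000 to 8,000 times below the injection site, which also fits carryover from the blade or punch. The water at 37 is too weak to explain it.

Use one plate for thalamus and injection site with and without reverse transcriptase, plus uninjected brain. Similar Cts without the enzyme mean vector DNA, which columns retain, so treat with DNase and repeat.

Then run WPRE in situ hybridisation on the fixed brains. Signal concentrated in contralateral motor thalamus supports transport, while blank sections favour carryover. If thalamic cell bodies are labelled, check for neuron loss at the injection site, since degenerating terminals may release vector that transduces their targets.

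Next time, use uninjected animals as the baseline and punch the injection site last, with fresh tools for each region.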